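The enzyme MboI digests DNA well in fixed tissue sections about ten micrometres thick, but can do poorly in thick ones. Thicker sections still yield to a smaller nuclease, so MboI may simply have trouble moving through the crosslinked tissue.

In bacterial protein analysis, a short acid extraction suits Escherichia coli but gives poor peptide coverage in Staphylococcus aureus, possibly because its wall resists disruption. Bead-beating does much better. In each case, opening the material further recovers what seemed to be lacking.

**Exercise**

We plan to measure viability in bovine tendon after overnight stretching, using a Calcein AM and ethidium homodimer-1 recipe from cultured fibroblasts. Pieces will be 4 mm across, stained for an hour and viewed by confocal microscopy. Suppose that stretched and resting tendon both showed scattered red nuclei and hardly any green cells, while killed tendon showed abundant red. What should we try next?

**Solution**

A recipe for exposed cells has been moved to enclosed ones, where restricted entry can suppress the signal. Tendon collagen would be the counterpart of the thick section or wall, and calcein that of the enzyme or acid. We might abandon a healthy culture.

In tendon this is a suspicion. In the similarly fibrous outer annulus of spinal discs, however, calcein misses live cells even in small pieces while ethidium works, giving about 3% viability without collagenase and 90% with it. A killed control cannot uncover that fault.

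Take fresh tendon from each region of interest and stain it with and without a preceding hour in 1 mg/mL Collagenase P at 37°C. If access is limiting, digestion should bring out many green cells. Treat killed pieces both ways too, checking that digestion does not remove red cells. Return to stretching once fresh controls exceed roughly 85%.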